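Can a reading go up without the reaction you care about? Take a dilute microbial community that degrades benzene and makes nitrite as it does so. Nitrite can appear before any benzene disappears, probably because some members are eating the vitamins first.

Or take Sirt4, an enzyme that clips chemical groups from peptides, releasing nicotinamide. Offer it a certain peptide and it also releases nicotinamide without clipping anything. In both, two processes feed one readout, and we overrate the one we had in mind.

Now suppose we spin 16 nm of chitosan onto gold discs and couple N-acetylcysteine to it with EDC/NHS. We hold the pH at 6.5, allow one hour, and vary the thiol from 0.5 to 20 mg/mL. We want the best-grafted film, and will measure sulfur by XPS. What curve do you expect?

Sulfur is our nitrite or nicotinamide, grafting is the process we intend, and binding to gold is the competitor. So expect the curve to climb at high concentrations for the wrong reason. What those examples couldn't tell you is that the thiol apparently ousts the chitosan as it binds. Pick the top of that curve and you pick a damaged film.

Ask first, therefore, whether the coating survives. Plot thickness and gold signal beside sulfur, with a buffer-only disc for reference. Thickness falls and gold rises before the gold thiolate peak emerges at 162 eV, so stay below the earliest of those changes. Within that range, choose where the 164 eV sulfur first levels off, perhaps near 4 mg/mL.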